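Dear student,

A cell carrying disabled ORAI calcium channels can give a flat trace in the standard entry assay, yet go on firing calcium spikes when stimulated. Influx too faint to measure probably keeps its stores supplied. Deleting all three channel genes, by contrast, soon ends the spiking.

Bacteria carrying a hyperactive enzyme that moves DNA around can die out even with its gene repressed. A little is probably made anyway, and the damage compounds over generations. In each case, a process that accumulates small contributions seems to make "nearly off" behave like "on". That brings me to your plan.

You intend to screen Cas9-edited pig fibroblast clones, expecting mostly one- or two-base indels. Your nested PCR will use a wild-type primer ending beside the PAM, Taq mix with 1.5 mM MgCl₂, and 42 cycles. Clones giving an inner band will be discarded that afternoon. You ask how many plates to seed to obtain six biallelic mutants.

The mismatch is your imperfect block, and PCR cycles compound whatever escapes it, as generations do. Once a primer is extended on an indel allele, later copies match perfectly. I suspect you would discard real mutants, blame the guide, and seed more plates to no purpose. Unlike the bacteria, your system can be tightened through reaction conditions, though labs report mixed success with temperature alone, and pig loci need their own check.

So schedule calibration before seeding. On wild type and known one-base mutants, run an annealing gradient, which can be enough at 16–30 cycles. In parallel, titrate MgCl₂ finely from 0.75 to 1.5 mM, holding dNTPs at 200 µM. At mouse loci, a narrow window around 0.8–1.0 mM can reject indels over 40–45 cycles and still reveal about 1% wild type. Require three successful wild-type repeats with blank mutants. Then screen one pilot plate, sequence its candidates, and calculate your plate number from that confirmed frequency.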